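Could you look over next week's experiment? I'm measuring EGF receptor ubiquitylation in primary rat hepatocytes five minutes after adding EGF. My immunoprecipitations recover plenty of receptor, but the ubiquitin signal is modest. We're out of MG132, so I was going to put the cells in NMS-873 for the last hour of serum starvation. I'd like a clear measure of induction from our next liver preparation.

Leave the drug out of your main samples. Inhibiting p97 in advance can blunt induced ubiquitylation just as MG132 can, probably by tying up free ubiquitin before EGF arrives. You could lose more conjugates than you protect.

Collect denatured lysates at 0, 2, 5 and 15 minutes. Express ubiquitin per recovered receptor relative to unstimulated vehicle.

Experience varies between labs, and I'm extrapolating from UV responses, so check with two pretreated wells, one with EGF and one without. If induction weakens, probe free ubiquitin and another EGF-induced substrate.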